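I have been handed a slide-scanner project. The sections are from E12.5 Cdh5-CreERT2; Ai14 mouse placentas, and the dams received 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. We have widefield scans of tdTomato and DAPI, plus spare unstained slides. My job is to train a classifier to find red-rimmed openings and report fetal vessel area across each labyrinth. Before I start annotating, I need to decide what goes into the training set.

I should define fetal vessels by Endomucin or CD34 staining and train on that. A red rim will not do, because this pulse also labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), which border maternal blood. My classifier would learn to call maternal spaces fetal vessels and inflate the area. Even red cells within true vessels need not be endothelial, since about 70% of hematopoietic progenitors are labeled.

The scanner is unlikely to separate such thin layers, so I will book the confocal. On sections adjacent to the endothelial stain, I will image tdTomato with MCT1 for SynT-I and MCT4 for layer II (SynT-II). Starting from maternal blood, I expect red giant cells, red SynT-I, unlabeled SynT-II, and then mostly red endothelium. I need both antibodies, because MCT4 alone would persuade me that trophoblast was spared.

Could I just scale down the existing numbers? No, because the evidence for this pattern is thin and the size of the overestimate is unknown. I will stain the spare slides and rescan.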